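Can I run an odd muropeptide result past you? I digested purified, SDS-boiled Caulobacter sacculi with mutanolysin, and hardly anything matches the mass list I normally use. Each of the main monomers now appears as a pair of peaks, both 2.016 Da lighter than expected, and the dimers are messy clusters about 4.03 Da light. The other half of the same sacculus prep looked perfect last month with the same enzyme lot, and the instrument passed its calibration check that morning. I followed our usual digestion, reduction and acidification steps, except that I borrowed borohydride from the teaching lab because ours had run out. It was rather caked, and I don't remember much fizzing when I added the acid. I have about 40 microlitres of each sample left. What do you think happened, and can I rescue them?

The borohydride was almost certainly spent, and your samples should be rescuable. Reduction adds 2.016 Da per reducing end, so unreduced monomers are light by that amount and dimers by 4.03 Da. Each unreduced end also has two anomers, explaining the pairs and clusters. Caking and little fizzing both fit moisture damage.

Try the rescue on one sample first:

1. Get fresh sodium borohydride. A drop of its solution should fizz briskly in dilute acid, tested in the hood.
2. Take 20 µL of sample, freeze the rest, and add 20 µL of 0.5 M sodium borate at pH 9. Spot a little on pH paper and adjust with dilute NaOH if necessary, because leftover acid will destroy the reagent.
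3. Add 10 µL of freshly dissolved 20 mg/mL borohydride. Leave for 20 to 30 minutes at room temperature, loosely capped to vent hydrogen. Avoid longer incubations, since alkali damages muropeptides.
4. Add dilute phosphoric acid gradually to pH 3 to 4, let the bubbling finish, and spin.
5. Desalt or divert the early flow to waste, and allow for the dilution when injecting.

The pairs should collapse into single peaks at your expected masses. If material runs short, search your existing data with unreduced masses and sum the anomer areas, though dimer quantification will be rougher.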